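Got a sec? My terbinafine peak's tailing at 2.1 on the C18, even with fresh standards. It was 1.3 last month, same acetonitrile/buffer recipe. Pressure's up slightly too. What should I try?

Tailing plus rising pressure most likely means a dirty guard column or inlet frit. If you have a guard, remove it and inject a standard. If the peak sharpens, just fit a new one.

Otherwise, disconnect the detector and wash the column with about 20 column volumes each of 90:10 water/acetonitrile, pure acetonitrile and, if you've been injecting lipids or skin extracts, isopropanol. That's roughly 30 mL each for a 150 × 4.6 mm column. Start with the watery mix so buffer doesn't precipitate, slow the flow for isopropanol, and step back through the same solvents before equilibrating. Backflush only if the manufacturer allows it.

If it still tails, inject something neutral, such as toluene. If that tails too, suspect a void or poor connection, so remake the fittings, then try another column. If only terbinafine tails, its amine is probably interacting with silanols exposed as the column ages, or the buffer pH is off. Make fresh buffer with a calibrated meter, setting the pH before adding acetonitrile.

The fallback is a new, well endcapped C18. To keep the old one going, about 0.1% triethylamine in buffer adjusted to pH 3 often helps, but you'd need to revalidate, and it's unsuitable for LC-MS.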